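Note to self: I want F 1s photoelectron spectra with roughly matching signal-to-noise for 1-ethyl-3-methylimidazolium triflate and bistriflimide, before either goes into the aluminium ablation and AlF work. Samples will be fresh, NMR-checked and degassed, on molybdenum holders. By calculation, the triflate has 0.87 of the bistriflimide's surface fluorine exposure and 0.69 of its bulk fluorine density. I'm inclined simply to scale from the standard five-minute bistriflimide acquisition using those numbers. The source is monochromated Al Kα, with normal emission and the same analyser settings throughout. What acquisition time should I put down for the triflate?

With Al Kα excitation, F 1s electrons leave at about 800 eV and have an inelastic mean free path of roughly 2 to 3 nm in an organic liquid. At normal emission, most of the signal therefore comes from the top 7 to 9 nm, spanning many ion layers. The 0.87 describes the outermost atoms, which may matter for AlF formation, but the spectrum should follow the bulk ratio of 0.69 more closely. Surface ordering may shift it somewhat, although an ethyl chain is too short to build a substantial attenuating overlayer.

Suppose the triflate peak does come out at about seven tenths of the other. Fluorinated contamination or a surface film could produce that ratio accidentally, but fresh, NMR-checked, degassed samples give little reason to suspect either. Both anions carry fluorine in equivalent CF3 groups, so each gives one peak of similar width, and the area ratio should carry over to peak height. For a strong peak governed by counting statistics, signal-to-noise grows as the square root of count rate multiplied by time. Matching it then takes five minutes divided by 0.69, or about 7.2 minutes.

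If the triflate were still noticeably noisier after that time, background would be the first explanation. With an equal, dominant background, the time would scale with the inverse square of the ratio, giving 10.5 minutes. These liquids are rich in fluorine, however, and F 1s should stand well above its baseline. A background one tenth of the bistriflimide peak height would raise the estimate only to about 7.5 minutes. Charging or beam damage could also degrade the peak, but both liquids conduct, the holders are metal, and a few extra minutes under a monochromated source should matter little. None of this warrants a pilot run for a rough match.

Put down seven and a half minutes for the triflate, rounded to the nearest whole sweep.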